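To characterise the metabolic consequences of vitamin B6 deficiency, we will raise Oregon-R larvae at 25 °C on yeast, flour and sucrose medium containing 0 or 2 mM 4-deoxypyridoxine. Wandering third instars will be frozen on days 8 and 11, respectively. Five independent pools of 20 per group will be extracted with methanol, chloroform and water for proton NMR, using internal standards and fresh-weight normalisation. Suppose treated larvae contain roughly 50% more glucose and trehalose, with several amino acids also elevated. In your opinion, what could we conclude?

Following the sugars from food to spectrum, the first concern is medium left in the gut. Wandering larvae have stopped feeding and largely cleared it, however, and residual food would hardly explain a 50% rise in trehalose, their main circulating sugar. During extraction, trehalase could turn trehalose into glucose, but freezing and cold solvent limit that, and conversion would raise one at the other's expense. Both sugars and the amino acids partition well into the aqueous phase.

The denominator and age gap also deserve thought. Treated larvae may be smaller, but fresh-weight normalisation accounts for size. Water loss alone would have to remove about a third of their weight and would raise nearly all metabolites together. Collecting at wandering matches developmental stage, which is more appropriate than comparing both groups on day 8, when treated larvae would still be feeding.

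You could reasonably conclude that 4-deoxypyridoxine treatment raises whole-body glucose and trehalose and disturbs amino acid metabolism, consistent with B6 deficiency and impaired pyridoxal phosphate-dependent enzymes such as transaminases. These pool sizes would not identify the mechanism or separate direct effects from those accompanying slower growth. Rescue with added B6 would strengthen the attribution to deficiency.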